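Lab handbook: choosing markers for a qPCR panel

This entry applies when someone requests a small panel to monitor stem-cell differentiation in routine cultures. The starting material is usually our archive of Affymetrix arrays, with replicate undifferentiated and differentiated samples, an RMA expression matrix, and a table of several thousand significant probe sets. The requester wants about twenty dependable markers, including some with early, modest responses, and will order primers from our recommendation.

1. Inspect M-versus-A plots of the RMA output before picking any marker. M is the difference between group means in log2 units, and A is their average. Add a lowess line and color the significant genes. A slope, arch or S suggests leftover intensity bias, which is especially likely when differentiation moves more genes one way than the other. It can generate most of the modest hits, so choosing by p-value may waste primers on unchanged genes. Ordinary scatter plots can hide it.

2. Build a reference, r, by averaging each probe set after excluding its highest and lowest quarters of values. For each array x, plot M = x − r against A = (x + r)/2, because bias among replicates can bury good markers. If all plots are flat, go to step 7.

3. Delete control probe sets and call the remaining count N. Rank within arrays, then find each row's rank variance across the entire experiment. Steady ranks identify genes that probably did not change.

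4. Eliminate the (N − 5000)/4 least steady rows, recalculate ranks and variances, and continue until four rounds leave 5,000. Fresh ranks undo the displacement caused by strongly regulated genes. Avoid sets of 500 or fewer, which make curves erratic.

5. Fit each array's M against A using just those rows and a lowess span of 0.25. Including all rows could absorb real differentiation signals. Interpolate the curve f and store x − f(A) for every probe set.

6. Verify that curves follow their points, plots straighten, and average replicate variance declines. Where intensity coverage is uneven, raise the span toward 0.5 and recheck the extremes.

7. Test the resulting matrix and choose markers from it, passing over any that were significant only before correction. Confirm them in fresh cultures, because this procedure depends on many unchanged genes at every intensity and addresses neither uniform shifts nor gene-specific batch effects.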